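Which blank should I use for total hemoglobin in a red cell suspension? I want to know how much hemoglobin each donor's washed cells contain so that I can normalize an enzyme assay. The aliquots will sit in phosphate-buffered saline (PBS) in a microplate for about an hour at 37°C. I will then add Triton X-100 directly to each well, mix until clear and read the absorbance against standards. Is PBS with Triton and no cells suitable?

Make sure lysis is complete, and remove no liquid before adding the detergent. Each well then gives you all the hemoglobin you put into it, and your proposed blank is right.

Buffer controls need more thought when you spin down intact cells and measure only what has escaped. In a plate assay of that type, human red cells reportedly leak hemoglobin in PBS alone at 37°C, and by inference less when bovine serum albumin is included. A mildly lytic protein that also reduced the leak could look inactive, which is why those experiments should carry both baselines.

You are reading the entire contents of the well. A cell that bursts during the hour contributes the same hemoglobin as one that bursts when the Triton arrives, so early lysis cannot alter the sum.

Match the blank's volume and detergent concentration to the samples, prepare the standards in the same mixture, and check for bubbles. Subtract the cell-free PBS and Triton reading, convert with your standard curve and use those totals for normalization.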